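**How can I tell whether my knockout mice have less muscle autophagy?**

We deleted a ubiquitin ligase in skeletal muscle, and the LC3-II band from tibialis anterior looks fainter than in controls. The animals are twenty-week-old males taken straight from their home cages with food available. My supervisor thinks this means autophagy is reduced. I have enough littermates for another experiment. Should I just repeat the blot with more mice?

More mice won't resolve it, because faster clearance can also make that band faint. You need to stop clearance with colchicine and see how much LC3-II piles up.

Spend your first animals on a drug-versus-vehicle pilot in fed wild types. Most likely you'll get a rise and can skip fasting, but it doesn't happen in everyone's hands. The schedule is 0.4 mg/kg intraperitoneally at hours 0 and 24, with muscle collected at hour 48.

Once that works, use the pilot's scatter to choose group sizes and treat both genotypes. Blot them side by side, normalize for loading, and subtract the vehicle average from the colchicine average for each. Your statistical test is the genotype-by-colchicine interaction.

If the pilot is flat, please don't turn up the dose, as 0.6 mg/kg can kill mice. Add arms fasted during treatment, which you'd also want if induced flux interests you. Get explicit welfare approval, keep water on, monitor carefully, and find the shortest fast giving accumulation. After a flat fed pilot, basal flux stays unresolved whatever the fasted mice show.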